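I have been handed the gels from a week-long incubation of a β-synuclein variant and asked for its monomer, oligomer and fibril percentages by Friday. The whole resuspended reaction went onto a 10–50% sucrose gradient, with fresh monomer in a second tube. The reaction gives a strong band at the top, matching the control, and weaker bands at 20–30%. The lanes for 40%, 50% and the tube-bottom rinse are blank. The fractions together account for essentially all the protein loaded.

Do I need any more bench work before doing the sums? Whole-reaction gradients become ambiguous when protein reaches the heavy sucrose, because dense synuclein oligomers and fibrils can both land there. If I had such a band, I would first pellet the fibrils in plain buffer at 100,000g for 30 minutes, quantify the loss, and put the supernatant on a new gradient.

But my 40% and 50% lanes are empty, and so is the rinse. The sample was resuspended and loaded whole, so nobody discarded heavy material beforehand. Recovery is good, which means no sizeable population has gone missing on the way to the gel. There is no dense material to misassign, and the existing gradient answers the question.

I will integrate the bands, correct each for its fraction volume, and divide by the recovered total. Whatever lies in the zone of the fresh control goes down as monomer, and the 20–30% material goes down as oligomer. I will report fibrils as not detected, adding that very small or unstable oligomers may be counted with the monomer.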